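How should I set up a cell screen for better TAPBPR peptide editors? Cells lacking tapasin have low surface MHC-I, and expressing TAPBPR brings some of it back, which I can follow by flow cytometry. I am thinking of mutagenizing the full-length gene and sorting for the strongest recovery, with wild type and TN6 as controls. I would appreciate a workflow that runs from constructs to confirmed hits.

Build your library in a chimera that joins the TAPBPR luminal domain to the HLA-G transmembrane domain. This choice matters most. Native TAPBPR resides largely in the ER and Golgi, where it probably chaperones incompletely folded MHC-I. Even TN6, which has lost binding to the folded form, restores surface HLA-A\*02:01 about as well as wild type in that format. The chimera gets to the plasma membrane, and TN6 abolishes its rescue, making it a useful proxy for editing.

1. Make wild type and TN6 in both formats, and include empty vector. If you also want to study intracellular chaperoning, use the native format and consider a core-disrupting mutation as its inactive control.
2. Before sorting anything, calculate relative rescue from fluorescence as (mutant − vector)/(wild type − vector). Native TN6 should be high and chimeric TN6 close to zero. Should the latter still rescue, stop short of calling the signal editing.
3. Repeat those controls for every allotype. Even the wild-type chimera does not rescue HLA-A\*01:01. Evidence for the TN6 contrast is limited to overexpression in one cell line with HLA-A\*02:01, and may not extend to endogenous levels.
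4. Quantify total and surface TAPBPR. An active editor can fail to rescue, possibly by accumulating inside the cell and sequestering MHC-I.
5. Mutagenize the chimera's interface, including residues near the MHC-I α2 helix, and collect cells with high surface MHC-I. Sort a native-format library too. Favor positions that tolerate mutation and substitutions that enrich more strongly in the chimera.
6. Purify the ectodomains of your hits and of promising combinations. Monitor fluorescent peptide loading by polarization, using MHC-I with a moderately stable placeholder that exchanges little by itself.
7. Fit one exponential per TAPBPR concentration and plot apparent rate against concentration. A steeper slope than wild type confirms improved exchange.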